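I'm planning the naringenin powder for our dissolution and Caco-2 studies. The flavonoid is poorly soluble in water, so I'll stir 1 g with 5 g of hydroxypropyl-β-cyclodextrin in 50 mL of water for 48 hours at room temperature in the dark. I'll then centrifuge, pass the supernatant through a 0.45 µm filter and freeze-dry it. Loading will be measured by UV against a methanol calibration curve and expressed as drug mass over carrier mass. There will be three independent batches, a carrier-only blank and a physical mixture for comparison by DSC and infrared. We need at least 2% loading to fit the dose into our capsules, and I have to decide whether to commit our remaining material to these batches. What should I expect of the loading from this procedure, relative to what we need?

Your 2% target means getting 100 mg of naringenin through the filter with the 5 g of carrier, or 2 mg/mL. Water alone dissolves only a few hundredths of a milligram per milliliter, so nearly all of that must come from complexation.

With molecular weights of about 272 and 1,400, you are adding roughly 3.7 mmol of drug and 3.6 mmol of cyclodextrin. Complete one-to-one complexation would give about 20% loading, but you should not expect that. Undissolved solid holds the free drug at its solubility limit, and that concentration, together with the binding strength, sets how many cavities fill. The target requires about one in ten to be occupied.

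Naringenin's aromatic rings suit this cavity well. Taking a free solubility near 0.1 mM and a plausible binding constant of a few thousand per molar, about a fifth to a third of the cavities should fill. That corresponds to roughly 200 to 350 mg dissolved, or 4 to 7% loading. Both inputs are approximate, but their product would have to fall to about 0.1 before you missed the target. Much of your gram will probably end up in the pellet, which is expected and does not mean the preparation has failed.

The remaining steps are unlikely to consume that margin. Two days of stirring with excess solid should bring you close to equilibrium. The complex is hundreds of times smaller than the filter pores, and a few milligrams adsorbed on the membrane would hardly matter. Liquid left in the pellet removes drug and carrier together, lowering yield without changing their ratio. Fine crystals passing the filter are unlikely to contribute much after centrifugation. The methanol calibration is also reasonable, since reading the sample requires a dilution of several hundredfold, which in methanol should release the drug, and your blank covers carrier absorbance. Residual moisture, or expressing loading per total powder, would shift the result by only a few tenths of a percentage point.

I expect around 5%, with real uncertainty in the exact figure, and I am fairly confident you will clear 2%. Go ahead with the three batches as planned.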